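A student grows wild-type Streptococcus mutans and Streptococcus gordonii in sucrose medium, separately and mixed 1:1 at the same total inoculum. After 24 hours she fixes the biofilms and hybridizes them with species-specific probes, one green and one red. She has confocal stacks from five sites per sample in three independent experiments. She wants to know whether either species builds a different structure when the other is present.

Start from how an image comes about. The structure recorded depends on the organism, its conditions, its partner and anything it was engineered to carry while growing.

If one organism always carries a GFP construct and the other an mCherry construct, organism and construct vary together, so their effects cannot be separated. Limited evidence suggests that an mCherry construct can make one S. mutans isolate clump while sparing another. Equal biomass cannot exclude this, since the same material can be spread out or heaped up. It follows that such experiments need each isolate built in both colors and imaged alone, beside its parent, before a pair is chosen.

Here, however, wild-type cells built the biofilms, and color arrived after fixation. No construct was present during growth, so that contribution drops out and there are no reporter strains to test.

She can therefore analyze her stacks as usual. She should measure each species' height and volume per area, compare these between single and mixed cultures, and assess overlap in the mixtures using side views as well as projections. Each independent experiment counts as one replicate.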